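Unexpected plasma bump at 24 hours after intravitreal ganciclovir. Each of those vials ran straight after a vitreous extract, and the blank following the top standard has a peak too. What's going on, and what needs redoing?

This is almost certainly autosampler carryover. Vitreous ganciclovir can be orders of magnitude above plasma, so even a tiny residue creates a bump. Confirm by injecting a fresh blank, the top standard and three blanks. Diminishing peaks indicate carryover, while constant peaks suggest contaminated solvent, matrix or internal standard.

Lengthen the needle wash and include a mostly aqueous rinse, such as 10% methanol with 0.1 to 0.5% formic acid, since ganciclovir is very polar. If that fails, check the needle seat, rotor seal and guard column. The first blank should be no more than 20% of the LLOQ response and 5% of the internal standard response.

Redo all the 24 hour samples, plus any other plasma or low-level samples injected within the carryover window after vitreous or high standards. Reinject with calibrators and QCs if processed stability allows, or re-extract retained plasma. Repeat the whole run if its low calibrators or QCs were affected or it fails your carryover criterion. If the bump survives reinjection, extract fresh aliquots, because the vials themselves may be contaminated.

Keep the original results, document the reason for repeating, and recalculate Cmax, AUC and half-life without subtracting blank peaks. From now on, run plasma separately and dilute vitreous into range before injection.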